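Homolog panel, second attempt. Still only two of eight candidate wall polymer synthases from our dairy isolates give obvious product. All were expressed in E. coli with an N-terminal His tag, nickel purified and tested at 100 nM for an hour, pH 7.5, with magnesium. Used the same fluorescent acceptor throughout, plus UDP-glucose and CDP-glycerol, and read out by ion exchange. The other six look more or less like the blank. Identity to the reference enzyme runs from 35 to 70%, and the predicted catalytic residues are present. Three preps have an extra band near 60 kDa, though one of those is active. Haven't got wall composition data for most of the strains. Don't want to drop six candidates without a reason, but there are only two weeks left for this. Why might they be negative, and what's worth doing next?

Several may want a different donor or acceptor. Conserved catalytic residues say little about specificity, particularly at 35% identity.

- The donors may be wrong. Try UDP-galactose and UDP-GlcNAc, plus CDP-ribitol if available. Nearby epimerase or ribitol pathway genes can guide you.
- The acceptor may not suit them. Try another terminal residue, or short product from an active homolog after removing that enzyme.
- Ion exchange may hide short products. Galactose shortens retention and glycerol-phosphate lengthens it, so several repeats can elute with the acceptor. Glucose may do likewise, so check your existing reactions first on 25% PAGE beside the blank, looking for a fluorescent ladder.
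- Activity may be low. Use 1 to 2 µM enzyme overnight, with 5 mM donors and 2 mM manganese alongside magnesium.
- The protein may be misfolded. The 60 kDa band could be GroEL, but its presence in an active prep makes it a weak explanation. Check for aggregation by size exclusion, and re-express poor preps at 16 to 18 °C, perhaps as MBP fusions.

This week, run all six under the stronger conditions, with the original and pooled donors, alongside an active homolog and a blank. Check by gel and MALDI too, since an unmoved peak doesn't prove inactivity. Also run donor-only reactions on an Alcian blue/silver gel, because high enzyme favours unprimed polymer, which would be invisible by fluorescence.

Use week two to identify the donors for any hits and try another acceptor on the rest. Skip wall analysis for now, and park remaining negatives as "no activity detected under these conditions", noting protein quality.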